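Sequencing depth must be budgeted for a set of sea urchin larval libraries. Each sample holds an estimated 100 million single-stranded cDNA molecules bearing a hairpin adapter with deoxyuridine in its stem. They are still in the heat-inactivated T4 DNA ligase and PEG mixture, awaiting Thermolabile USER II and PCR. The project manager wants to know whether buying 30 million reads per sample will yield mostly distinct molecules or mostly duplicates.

Reads sample opened hairpins. With R reads and N usable templates, even sampling gives N × (1 − exp(−R/N)) distinct molecules. Digesting in the ligation mixture opens only about a tenth, making N around 10 million and roughly two-thirds of reads duplicates. Instead, column-purify, digest in fresh CutSmart at 37°C for 15 minutes, and purify again. Then N ≈ 100 million × 0.9 × 0.85 × 0.9, or about 70 million, and duplicates approach one-fifth. Buy that depth with this preparation, but check a shallow run first, since trace recovery may be lower.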